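When does a tissue label stop meaning one tissue? In the worm C. elegans, the rab-3 promoter is trusted to limit gene silencing to neurons, but its transgenes can turn on in the gut with age. An experiment on old animals may therefore measure both tissues. Generally, a selector reports on everything it reaches, whatever we call it.

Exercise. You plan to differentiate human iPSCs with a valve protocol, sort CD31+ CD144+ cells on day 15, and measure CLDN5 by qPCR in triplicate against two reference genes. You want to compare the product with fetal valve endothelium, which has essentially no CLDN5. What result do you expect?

Solution. One selection rule is standing in for a subtype, so any other cells that it captures will add their own transcripts. The gate corresponds to the promoter, and vascular endothelium to the gut. These cultures contain vascular cells rich in CLDN5, so expect a clear signal, which could wrongly suggest that the valve cells are abnormal. A sample that is one-quarter vascular would give about a quarter of the pure vascular level.

For a fair comparison, sort live CD144+ cells using antibodies to extracellular epitopes. Keep LEPR+ CLDN5− endocardial cells, which include valve cells, and exclude CLDN5+ cells. Do not gate on NPR3, which recovers only chamber endocardium. Because the sort is not widely validated, check genes outside the panel too: ADGRG6 should rise and PREX2 should fall.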